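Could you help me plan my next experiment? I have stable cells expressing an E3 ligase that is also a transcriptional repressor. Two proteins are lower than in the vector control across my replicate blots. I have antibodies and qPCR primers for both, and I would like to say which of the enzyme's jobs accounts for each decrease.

Add a nuclear export signal to the intact enzyme. Mutating its catalytic cysteine can also abolish repression, making transcriptional control look like degradation. Confirm nuclear depletion, match wild-type expression to the fusion, and measure both targets' RNA and protein against vector. If export restores both, repression is favored. If it restores RNA while protein stays low, both mechanisms probably operate. Persistent protein loss with RNA unchanged throughout favors degradation. The approach is lightly tested and fails for nuclear degradation, so confirm your assignments with promoter and half-life assays.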